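A psychologist would naturally assume that averaging more trials gives a better answer. But replace a well-practised sequence of button presses, and people begin adjusting within a few repetitions. Averaging the entire block probably blurs their initial slowing.

Cell biologists meet this across space. In vessel-lining cells, the protein DLC1 prevents activation of the molecular switch Rho at the cell's underside. Grind up whole cells, and active Rho from elsewhere makes DLC1 look idle.

In both, the less affected portion waters down the effect.

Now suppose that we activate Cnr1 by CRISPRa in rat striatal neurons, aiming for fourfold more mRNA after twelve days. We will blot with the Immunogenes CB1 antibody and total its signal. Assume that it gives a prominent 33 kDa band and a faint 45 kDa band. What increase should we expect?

We are again lumping together parts that needn't move together, which shrinks any selective change. Our total is the block average or the cell extract, and a static band would be the adapted trials or the distant Rho. I would suspect a misleadingly small increase.

In mouse neurons, this antibody's 45 kDa band can rise two- to fivefold while the dominant band hardly changes, although both reportedly vanish in knockouts. Even there findings are mixed, and for rat we must find out. Run a pilot, measuring each band separately within its linear range. Confirm any responsive band in independent cultures, then make it your readout and report both.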